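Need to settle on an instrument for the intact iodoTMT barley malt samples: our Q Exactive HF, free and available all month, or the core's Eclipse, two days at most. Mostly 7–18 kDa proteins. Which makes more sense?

I'd use the Q Exactive HF. Proteins of 7–18 kDa are within its range, HCD releases the iodoTMT reporters, and a month gives you room to optimize, fractionate and repeat. Two days on the Eclipse could easily go on method development alone.

The main compromise is collision energy, because intact proteins give their best sequence fragments at much lower energies than their best reporters. Stepping only up to 50 can leave most tagged proteoforms without all six channels, even when the measurable ratios look right. Spend the first few days on a pooled sample, comparing stepped NCE around 25/50/80 with paired injections, one at 20–30 for identification and one at 70–80 for quantification. Pairing means matching by precursor mass and retention time, and doubles your runs, but you have the time. Expect some gaps either way.

Start with 120,000 MS1 and 60,000 MS2 resolution, two to four microscans, the top three to five precursors, a 2 m/z isolation window and a maximum injection time of 250–500 ms. Fix the first mass at 120 for reporter scans, and try intact protein mode if it's installed. Around 1 µg on a C4 or PLRP-S nanocolumn with a 90 minute gradient is reasonable. Judge each method by how many proteoforms have all six reporters and reproduce a known mixing ratio.

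Check labeling before you tune anything. Barley lipid transfer proteins and amylase/trypsin inhibitors typically have eight to ten cysteines, which helps reporter yield but demands thorough reduction and enough reagent. Each tag adds about 329 Da, so expect masses roughly 3 kDa higher, and ladders at that spacing if labeling is incomplete. Steps of 162 Da are probably glycation from malting, so allow for them in the search.

The Eclipse becomes the better choice if you only have material for a few injections, since it can take separate identification and reporter scans from each precursor, or if you need ETD to locate glycation sites. If either applies, work out the chromatography on the HF first and arrive at the core with a target list.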